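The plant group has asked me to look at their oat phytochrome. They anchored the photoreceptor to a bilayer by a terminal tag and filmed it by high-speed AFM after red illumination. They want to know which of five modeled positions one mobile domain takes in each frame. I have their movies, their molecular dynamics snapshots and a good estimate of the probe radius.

An anchored photoreceptor can swivel between scan lines, roughening its silhouette enough to mislead static templates, even with the right probe and constrained tilt. I will therefore simulate scans row by row, independently perturbing the starting pose each time, until they look at least as rough as the movies. With clean counterparts as targets, I will train one network to identify states and denoise. Only afterward will I orient each assigned structure against its denoised frame. Real-world evidence is limited, so I will also test distorted images from trajectories excluded from training.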